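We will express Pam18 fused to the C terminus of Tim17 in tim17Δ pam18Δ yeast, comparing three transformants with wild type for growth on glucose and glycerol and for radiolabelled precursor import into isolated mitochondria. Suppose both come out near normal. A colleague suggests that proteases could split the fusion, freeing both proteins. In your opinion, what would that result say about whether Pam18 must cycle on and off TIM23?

My first question is whether this fusion can sit properly in the membrane. Tim17's C terminus and Pam18's N terminus both face the intermembrane space, so joining them should leave Pam18 crossing the inner membrane with its J domain in the matrix. Both proteins are essential, so rescue of the double deletion means that both functions are being supplied.

Could cleavage be supplying them? The junction is exposed to proteases such as Yme1, so the suggestion is reasonable. But Yme1 tends to degrade proteins processively, whereas this explanation needs a cut that leaves a functional, untethered Pam18. A trace might keep cells alive, but near-normal growth on glycerol and near-normal import rates would probably need a substantial share of the usual Pam18 pool. With no known processing site at the junction, I think that is unlikely. It would also be easy to see by blotting the import mitochondria for Tim17 and Pam18 beside a wild-type dilution series. I would expect both antibodies to find mainly one band, at roughly 35 kDa plus any linker.

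I also wonder how much movement the tether really prevents. It stops Pam18 from leaving Tim17, a core subunit of the translocase, but the J domain could still engage and release its partners locally. That limits the meaning of cycling without undermining the test of whether Pam18 has to leave the complex.

I would therefore read the result as good evidence that Pam18 need not cycle on and off TIM23 to support growth or import of the precursors tested, with the blot confirming that the fusion is intact. Only substantial free Pam18 would make me withdraw that reading. The result would not show that native Pam18 never exchanges, and if the precursors are all matrix-targeted, it would leave open an effect on lateral sorting into the inner membrane.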